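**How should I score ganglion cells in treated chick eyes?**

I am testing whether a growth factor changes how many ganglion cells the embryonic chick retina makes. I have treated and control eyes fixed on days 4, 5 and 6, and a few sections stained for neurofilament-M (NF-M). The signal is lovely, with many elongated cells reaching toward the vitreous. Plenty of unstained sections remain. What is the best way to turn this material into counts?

**Best answer**

Most people would count the NF-M-positive cells, perhaps keeping only those near the vitreous. That overcounts, because precursors of every retinal neuron class briefly express NF-M, as they do the RA4 antigen. Amacrine and horizontal precursors also migrate vitreally, so shape and position cannot sort them. A general rise in neurogenesis could look like a ganglion cell effect.

Changing the marker matters most:

1. Choose stage-matched 10 µm sections at one distance, 50–600 µm from the optic nerve head.
2. Stain with mouse anti-Islet1 (start at 1:50), rabbit anti-Prox1 (1:5,000) and DAPI.
3. Count Islet1-positive, Prox1-negative nuclei through the full thickness in thin confocal planes. Prox1 removes a few horizontal cells.
4. On day 6, or if your factor speeds development, also exclude cells containing choline acetyltransferase or cross-check with Brn3a. Cholinergic amacrine cells otherwise pass your filter.
5. Confirm in each group that Islet1 does not overlap with the amacrine marker AP2α.

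Treat the counts as estimates, since the evidence is mostly colocalization. From day 7, Islet1 is too widespread.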